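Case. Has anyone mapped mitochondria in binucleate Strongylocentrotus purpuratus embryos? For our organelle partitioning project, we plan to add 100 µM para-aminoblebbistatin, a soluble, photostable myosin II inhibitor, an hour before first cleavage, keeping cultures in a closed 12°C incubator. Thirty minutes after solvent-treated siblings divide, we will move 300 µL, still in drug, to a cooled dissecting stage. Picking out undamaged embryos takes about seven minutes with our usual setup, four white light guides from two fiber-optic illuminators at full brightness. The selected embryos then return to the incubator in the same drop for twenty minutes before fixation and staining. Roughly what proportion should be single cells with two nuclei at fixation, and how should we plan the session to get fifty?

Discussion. I cannot say whether that map exists, but we can work through the yield. Myosin inhibition should block the furrow while nuclear division continues, so with an hour for uptake I would expect mostly binucleate cells when you open the incubator. This derivative is soluble enough that precipitation is unlikely, and staying in drug rules out washout. The cooled stage should limit warming.

That leaves the light. Your drop holds only thirty nanomoles of inhibitor, which I know to be a yellow compound that absorbs blue light. Suppose four guides at full power deliver thirty milliwatts of blue to it. Over seven minutes that is roughly fifty micromoles of photons, and if a fifth are absorbed, each molecule is excited about three hundred times. A destruction probability of just one in three hundred would then remove most of the drug. I do not know the true probability, but being photostable under ordinary imaging does not guarantee surviving that dose. The whole drop is illuminated, and nothing replaces what is lost.

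Would there be time for that to matter? Inhibition is reversible, a furrow needs only minutes, and you allow twenty more in the same drop. Fixation also falls fifty-seven minutes after the siblings divided, while I would put the next cycle at roughly an hour or somewhat longer at 12°C. Embryos could therefore furrow late or at second division if inhibition weakens. Even with intact drug, they may have dismantled both nuclear envelopes for mitosis.

I would not count on a binucleate majority under the present schedule, and the yield could be close to zero. Light damage is a risk I cannot quantify well, but you are fixing these embryos anyway, so nothing requires sorting them alive.

Fix a few hundred straight from the dark incubator about thirty minutes after the siblings divide, then select undamaged cells with two stained nuclei. My rough expectation is seventy to ninety percent, and even a quarter of three hundred would give you your fifty.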